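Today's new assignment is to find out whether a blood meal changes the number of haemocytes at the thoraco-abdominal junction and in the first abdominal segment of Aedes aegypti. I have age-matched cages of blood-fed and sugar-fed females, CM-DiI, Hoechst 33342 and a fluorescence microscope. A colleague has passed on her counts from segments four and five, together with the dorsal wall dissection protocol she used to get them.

Her protocol suits the middle of the abdomen, but my region lies against the flight muscles. CM-DiI picks out haemocytes in an intact mosquito, whereas disrupted muscle fibres also absorb it and become bright enough to hide cells. Splitting the thorax, pulling off the abdomen or clearing muscle with forceps would all invite an undercount. I cannot assume that fixative or washes would help. The counting must therefore come before any cutting.

1. I will inject about 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS, through a small puncture well clear of the area to be scored.
2. I will keep each female alive for 20 minutes at 27°C, then anaesthetise her with cold.
3. I will restrain her whole on a slide, dorsal side up, and shift the wings to expose the junction. I can adapt the mount as long as it does not compress the thorax.
4. Without delay, I will focus through the dorsal cuticle and count labelled cells inside anatomical boundaries chosen beforehand, confirming nuclei wherever they show.
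5. Any dissection for anatomy will come afterwards or use spare females.

To test the preparation, I will dissect some females that I have already scored and count the same region again. For each one, the loss equals the intact count minus the dissected count. I will also record whether muscle fibres have become fluorescent. I expect positive differences in segment one, but their size has to come from my own pairs, because I have no ready-made correction.

Deep cells and those under dark cuticle may still escape me, so I will report identifiable haemocytes. Feeding could also alter background fluorescence, which means checking visibility in females from both cages and preparing them identically. None of this gives me reason to redo my colleague's mid-abdominal counts.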